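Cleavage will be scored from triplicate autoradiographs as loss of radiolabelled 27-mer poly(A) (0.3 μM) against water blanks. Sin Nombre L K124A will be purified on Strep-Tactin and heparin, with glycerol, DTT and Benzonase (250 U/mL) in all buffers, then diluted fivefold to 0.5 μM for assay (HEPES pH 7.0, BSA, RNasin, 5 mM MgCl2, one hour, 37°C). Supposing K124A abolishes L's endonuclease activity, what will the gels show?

Your readout counts any loss of intact 27-mer as cleavage, so it helps to follow everything that reaches the RNA. Benzonase is in all the purification buffers, which means that whatever the columns remove is replaced at elution. A fivefold dilution leaves 50 U/mL in the assay, with the magnesium it needs and an hour at 37°C. It digests RNA as well as DNA, and RNasin, which inhibits RNase A-type enzymes, won't stop it.

The amount is far from a trace. Your substrate is roughly 3 μg/mL, while 50 U/mL nominally digests around 2 mg/mL of DNA in half an hour under optimal conditions. Poly(A) is a poorer substrate, and its low concentration, pH 7.0 and salt from the heparin step will slow digestion, but the nominal excess over an hour is roughly a thousandfold. Substantial cleavage is still likely.

The label will therefore move into short oligonucleotides that run near the front or leave the gel. Your water blanks contain no Benzonase and will stay intact, making the loss look dependent on L. An accidental host ribonuclease could do the same, but is probably minor beside the nuclease you added.

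Expect the full-length band to be largely or completely lost in all three K124A replicates, even with L's endonuclease dead. Restrict Benzonase to lysis, wash it out thoroughly, and omit it from later buffers, ideally adding size exclusion. Then compare against a matched buffer blank, a mock purification and an independent catalytic-site mutant. Running your present elution buffer alone at fivefold dilution should quickly confirm the problem.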